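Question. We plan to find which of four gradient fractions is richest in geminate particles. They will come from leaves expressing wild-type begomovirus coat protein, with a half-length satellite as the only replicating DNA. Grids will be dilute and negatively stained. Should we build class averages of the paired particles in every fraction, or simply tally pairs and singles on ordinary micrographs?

Model answer. A tally trusts outlines, and overcounts if another object shares the target's form. The known mimic of a geminate is the double, two unfused shells probably held together by one DNA molecule. Doubles are a product of full-length DNA, with which even a protein incapable of geminate assembly can give many pairs. Each pair must then show a straight junction across its whole width to qualify.

Here no full-length DNA is supplied. A half-length molecule fits within one shell, and wild-type begomovirus protein packages it into singles and true geminates, which are easily told apart by outline. Class averaging would add labour without improving the choice. Tally pairs and singles, and take the fraction with the highest proportion of pairs.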